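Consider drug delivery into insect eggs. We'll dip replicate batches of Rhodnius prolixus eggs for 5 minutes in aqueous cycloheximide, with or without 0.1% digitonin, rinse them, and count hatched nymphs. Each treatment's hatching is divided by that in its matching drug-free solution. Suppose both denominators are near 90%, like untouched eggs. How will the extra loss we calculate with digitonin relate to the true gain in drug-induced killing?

We first ask whether digitonin could kill the embryos by itself. It disrupts sterol-containing membranes, and 0.1% would readily permeabilise exposed cells, so direct toxicity could in principle look like improved delivery. Here, however, the embryos are inside eggshells, the dip is brief, and we have measured the outcome. Eggs dipped in digitonin without drug hatch at about 90%, just like untouched eggs. If the detergent killed enough embryos to explain an appreciable loss, that figure would have fallen.

Our calculation also allows for background mortality. Dividing each drug treatment by its matching drug-free solution removes the losses due to infertility, handling and the solution itself. Because both denominators are high and nearly equal, the division neither magnifies the counting noise much nor favours one treatment.

Suppose, for illustration, that 72% of eggs hatch after cycloheximide alone and 36% after cycloheximide with digitonin. Dividing by 90% gives relative hatching of 0.80 and 0.40. The drug therefore kills 20% of otherwise viable eggs without digitonin and 60% with it, a gain of 40 percentage points. Those additional failures require cycloheximide, since the same detergent exposure without it leaves hatching intact. Greater entry of the drug is the natural explanation, although the quantity we have measured is killing, which need not rise in proportion to uptake.

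We take the uncertainty from the variation among replicate batches, including the drug-free ones. Within that uncertainty, the extra loss we calculate is a fair estimate of the true gain in drug-induced killing, and it needs no further correction for digitonin toxicity.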